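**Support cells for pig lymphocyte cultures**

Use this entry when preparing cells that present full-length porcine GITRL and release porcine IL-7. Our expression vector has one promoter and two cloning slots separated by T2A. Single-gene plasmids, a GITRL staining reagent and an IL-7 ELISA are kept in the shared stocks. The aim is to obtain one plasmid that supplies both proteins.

1. Put GITRL first, retaining its signal anchor, without a stop codon or added signal peptide. Type II ligands placed behind secreted proteins can lose nearly all surface display, which matters more than the T2A remnant.
2. Put IL-7 last, with its stop codon and the signal peptide it needs for export.
3. Compare with the reverse order and separate plasmids at equal total DNA, because this default rests on one other pair.
4. At about 48 hours, require both intact-cell staining and a positive ELISA, since normal secretion can conceal missing ligand.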